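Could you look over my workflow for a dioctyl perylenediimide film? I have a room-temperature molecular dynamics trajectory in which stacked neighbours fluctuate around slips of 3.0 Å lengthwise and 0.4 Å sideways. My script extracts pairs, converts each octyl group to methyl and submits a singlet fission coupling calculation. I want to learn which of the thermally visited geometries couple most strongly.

Change the trimming step before submitting anything. At those slips, hydrogens beyond the first chain carbon can sit over the neighbour's π core. Such contacts can alter the coupling up to about twofold while barely moving excitation energies. Methyl removes them, and because the error can go either way, your frames could come out in the wrong order.

1. Search the intact frames for chain atoms near the partner's core.
2. Keep each chain through its contacting atoms, with ethyl as the minimum. Retain that frame's torsions, slips and spacing.
3. For each contact pattern, compute couplings with both the cap and full octyl at one affordable level. Lengthen the cap if they disagree. Matching hydrogen against methyl proves nothing, since both lack the contact.
4. Process the trajectory with the validated caps, and distinguish geometries only when their couplings differ by clearly more than the remaining trimming error.

Support for ethyl comes from limited calculations on static packings. Moving chains may touch the core further along their length, so include folded conformations in your checks.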